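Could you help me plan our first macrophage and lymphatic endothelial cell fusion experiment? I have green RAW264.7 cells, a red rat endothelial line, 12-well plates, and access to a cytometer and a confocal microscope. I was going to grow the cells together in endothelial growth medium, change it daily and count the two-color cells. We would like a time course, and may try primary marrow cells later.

Two-color cells appear when touching partners merge their cytoplasm, and also when a macrophage swallows endothelial material. Merging is uncommon in serum-rich medium, while serum withdrawal can increase the two-color fraction by an order of magnitude. Your daily feeding would probably hold fusion down, although complete endothelial medium remains untested. The essential change is to take serum away once the cells have settled.

1. Make the assay medium from low-glucose DMEM and 10 mg/mL bovine serum albumin of a low-endotoxin, fatty-acid-free grade. Leave out serum and endothelial growth factors.
2. Put 20,000 macrophages and 50,000 endothelial cells in each well in 1 mL DMEM with 5% fetal bovine serum. They should be touching. Use 0.2% gelatin on slides for the confocal.
3. The following morning, which is day zero, give three washes of DPBS lacking calcium and magnesium, then add assay medium.
4. Harvest separate wells each day until day five. There is no established feeding schedule. If wells turn yellow, partly renew the assay medium across all the starved wells.
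5. Select live single cells, divide the red-and-green count by the total red count, and multiply by 100.
6. Maintain some co-cultures in 10% serum as negatives. Give some starved wells 10 µM TAK-242, a TLR4 inhibitor, and expect to lose about three quarters of the signal. Include your endothelial medium as an extra condition if you wish.
7. Starve each line alone to monitor death, and combine monocultures at harvest to find the background. Accept cells as hybrids when both colors fill the cytoplasm and multiple nuclei are intact.

Fresh marrow fuses poorly. Give it CSF-1 for six days, adding IL-4 or IL-10 for the last three, all at 10 ng/mL. Plate it 1:1 with endothelial cells in 10% serum, resume at step 3, and expect a smaller yield. Neither version tells you how often fusion happens in an animal.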